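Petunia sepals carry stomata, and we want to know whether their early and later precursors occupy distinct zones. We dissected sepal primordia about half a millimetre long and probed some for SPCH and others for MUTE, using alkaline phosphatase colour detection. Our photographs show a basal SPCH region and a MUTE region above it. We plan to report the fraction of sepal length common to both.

Scale the sepal from 0 at its base to 1 at its tip. If SPCH spans 0 to s and MUTE spans m to t, then

overlap = max(0, min(s, t) − m).

A photograph supplies s only as the point where precipitate stops being visible. If expression trails off into widely spaced cells that the colour reaction misses, s comes out too low. Between m and t, every unit lost from s is also lost from the overlap, so intermingled populations can look like separate zones.

Estimating s thus requires seeing individual cells. That calls for amplification, so develop each DIG probe with a peroxidase conjugate and fluorescent tyramide, alongside sense controls. It also calls for outlines and depth, so clear for two days in ClearSee with 1% Calcofluor White and collect full-length confocal stacks. Obtain s, m and t from epidermal cells bearing granular signal in size-matched sepals. The formula needs only positions, so separate samples still work.

Support for this effect comes from limited leaf observations. Comparing your two overlap estimates will test it in sepals.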